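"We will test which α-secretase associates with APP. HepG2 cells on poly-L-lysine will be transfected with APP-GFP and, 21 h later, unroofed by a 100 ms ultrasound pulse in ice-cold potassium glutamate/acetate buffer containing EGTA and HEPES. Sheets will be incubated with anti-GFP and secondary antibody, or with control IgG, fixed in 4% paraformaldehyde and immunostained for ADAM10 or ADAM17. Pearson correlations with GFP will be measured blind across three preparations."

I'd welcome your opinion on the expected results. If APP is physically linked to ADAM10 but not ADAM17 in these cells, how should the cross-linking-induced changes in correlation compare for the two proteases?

Cross-linking should raise the GFP–ADAM10 correlation above its control IgG value, while the GFP–ADAM17 correlation should change little.

The antibodies gather APP-GFP into patches within the unfixed membrane. A physically linked protease is carried along, so its staining coincides more closely with GFP, whereas an unlinked one is left behind. The change from control is the informative measure, because the two proteases may differ in abundance and baseline overlap.

Could sonication damage the enzymes or separate them from APP? A single 100 ms pulse shears away the upper cell, leaving the adherent membrane and its embedded proteins largely intact. It is too brief to heat the ice-cold bath appreciably, and the assay needs only association and lateral mobility, so catalytic activity is irrelevant. Cross-linked and control sheets also receive the same pulse, making it an implausible source of a selective ADAM10 increase.

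The design suits the question. A consistently larger increase for ADAM10 across the three preparations would support its preferential association with APP, whether direct or through a shared complex.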